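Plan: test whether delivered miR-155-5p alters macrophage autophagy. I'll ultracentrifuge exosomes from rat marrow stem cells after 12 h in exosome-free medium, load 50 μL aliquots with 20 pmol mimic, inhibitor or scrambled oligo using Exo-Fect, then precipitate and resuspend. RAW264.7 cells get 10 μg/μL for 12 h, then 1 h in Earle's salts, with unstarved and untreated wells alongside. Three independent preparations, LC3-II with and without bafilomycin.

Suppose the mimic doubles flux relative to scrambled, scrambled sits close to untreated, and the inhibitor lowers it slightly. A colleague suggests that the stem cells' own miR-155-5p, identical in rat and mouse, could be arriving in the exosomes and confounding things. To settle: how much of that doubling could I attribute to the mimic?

I'll start with where the stem cells' own miR-155-5p would end up. Because the sequence is identical, it could act on mouse targets. But the mimic and scrambled aliquots come from the same preparation and undergo the same processing, so both carry the same native cargo. To create a twofold difference, that cargo would have to be delivered much more efficiently in one arm, and I see little reason for that with oligos of matched chemistry.

Could it still be a large background? Twenty picomoles is about 10^13 molecules. If an aliquot holds roughly 10^10 vesicles, each generously carrying one native copy, the mimic starts with a thousandfold excess. Even 10% loading leaves about a hundredfold. The results agree, since scrambled exosomes bring all the native cargo yet leave flux close to untreated. The inhibitor's small effect doesn't contradict this, because RAW264.7 cells make their own miR-155, which it would also block.

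I do pause at 10 μg/μL. That is 10 mg/mL, an implausible final concentration for ordinary exosome yields, so I'd check whether it means the stock or should read 10 μg/mL. It matters for reporting and repeating the experiment, but equal dosing preserves the comparison.

So I'd attribute essentially the whole doubling relative to scrambled to the mimic, taking flux as the bafilomycin-dependent increase in LC3-II under the same starvation condition. I wouldn't subtract anything for native miR-155-5p, and I wouldn't need miR-155-depleted donor cells to support that claim. I'd describe the result as a doubling of autophagic flux by the mimic delivered in this preparation, without implying that unmodified exosomes do the same.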